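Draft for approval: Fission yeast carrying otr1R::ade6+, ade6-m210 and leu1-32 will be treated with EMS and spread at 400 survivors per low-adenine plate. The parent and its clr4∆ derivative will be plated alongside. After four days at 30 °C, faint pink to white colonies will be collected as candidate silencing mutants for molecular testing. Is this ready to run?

Comments: Selecting one end of an indirect scale loses real hits if the background places them midway. That can happen with this reporter in ade6-DN/N strains, where, for unknown reasons, clr4∆ can stay pink while chaperone and transcription mutants look whiter. This strain carries ade6-m210, however, in which complete loss is itself faint pink to nearly white. The proposed range includes the mutants you want. Reported shades differ among labs, but your existing controls cover that check, so proceed as drafted.

1. View the parent and clr4∆ on day four.
2. Collect the faint pink to nearly white colonies.
3. Restreak them beside both controls.
4. Carry out the molecular tests, using tlh RT-qPCR and H3K9me2 ChIP at dg and tlh to classify the candidates.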